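A fly sleeps extra, then sleeps less, and you might hastily conclude that it has satisfied its need for sleep. But the genetic driver used to stimulate its brain can also reach the nerve cord, and neurons there probably produce the later drop. One intervention has touched two sets of cells with opposing effects. Expect that possibility whenever a tool's reach is assumed from its name.

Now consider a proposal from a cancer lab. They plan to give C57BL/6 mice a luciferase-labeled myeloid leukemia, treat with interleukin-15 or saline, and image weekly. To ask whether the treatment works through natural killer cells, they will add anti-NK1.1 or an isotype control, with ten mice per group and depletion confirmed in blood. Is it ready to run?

The antibody, like the driver, goes by molecular expression. Natural killer cells correspond to the brain, and the leukemia may be our nerve cord. In the fly, at least, the opposing effects come one after the other. Here they would overlap: removing killers raises the burden while hitting the leukemia lowers it. You could see no change and declare the killers irrelevant. Neither the isotype nor the blood count would warn you.

We don't know that this leukemia carries NK1.1. But tumors do display markers of other lineages. The myeloma MOPC315 reportedly has CD4, and anti-CD4 can reduce its growth, probably by acting on it directly.

So the proposal needs one step first. Stain the challenge cells, and leukemia from untreated mice, with the depleting clone, blocking Fc receptors and excluding host cells. If they are negative, proceed. If they are positive, knock the target out of the leukemia, and verify that growth and treatment response survive, with no direct antibody effect, before depleting.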